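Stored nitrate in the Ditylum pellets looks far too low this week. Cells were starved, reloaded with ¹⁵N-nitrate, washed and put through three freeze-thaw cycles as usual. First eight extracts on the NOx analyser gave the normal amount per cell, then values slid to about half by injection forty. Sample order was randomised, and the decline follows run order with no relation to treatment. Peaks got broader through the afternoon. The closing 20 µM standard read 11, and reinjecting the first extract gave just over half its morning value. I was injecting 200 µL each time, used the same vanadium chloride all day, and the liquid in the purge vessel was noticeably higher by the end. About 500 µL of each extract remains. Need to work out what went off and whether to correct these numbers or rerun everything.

The vanadium chloride most likely became diluted and spent, so I should rerun. Forty injections added 8 mL of water, weakening the acid and reductant, and slower conversion gives broad, low peaks. The standard and first extract both fell to about 55%, which clears the cells and extraction. One closing standard can't define the drift well enough to correct it.

1. Before changing anything else, I'll replace the reagent with fresh, filtered VCl₃ (about 50 mM in 1 M HCl), heat it to 90 to 95 °C and inject the 20 µM standard three times. Sharp peaks at the morning's area would confirm the cause.
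2. If the response stays low, I'll check bath temperature, condenser cooling and gas flow, then look for a leaking septum or wet lines and renew the NaOH trap. No extract goes in until the standard recovers.
3. I'll drop to 50 µL injections, or 100 µL if the peaks are too small, and calibrate at that volume in the extraction matrix. Either allows duplicates from 500 µL, but I should first set aside anything needed for ¹⁵N analysis.
4. I'll keep the order random, quantify by peak area and run a check standard every five or six injections. The reagent gets changed when that falls by more than 5 to 10% or the peaks broaden, followed by recalibration. The first 1.6 mL did no obvious harm, so about 1.5 mL per charge is a sensible starting limit.
5. I'll include two or three of the first eight extracts. If they match their original values, those eight results can stand.

If an extract can't be rerun, I can reintegrate its peak to capture the whole tail, estimate the remaining loss from the trend with run order and flag the value as approximate. Randomisation makes that usable for comparing treatments, though weak for absolute nitrate per cell.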